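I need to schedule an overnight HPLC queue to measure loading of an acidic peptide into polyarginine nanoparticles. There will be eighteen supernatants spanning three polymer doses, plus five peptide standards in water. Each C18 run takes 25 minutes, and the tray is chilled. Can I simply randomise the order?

Randomising would send strong and weak solutions in turn over the same surfaces. Supposedly inert solids can collect molecules through many slight attractions. The plastic film on an electron microscopy grid can hold microtubules even with no specimen on it, creating chance contacts that pass for binding.

If my column holds peptide like that, dilute samples will read high after concentrated ones. If the polymer-free standards lose most, loading will also read low, whatever the order.

In protamine formulations, acidic peptide can linger into the next injection despite a strong gradient, probably by adsorption. It is worst when protamine is scarce, and the remedy is 75 µg/mL added to standards and separated supernatants alike. With polyarginine I have only a suspicion. Before fixing the queue, I will inject the top standard with and without that protamine spike, each followed by a protamine-only blank. If spiking removes carry-over, I will confirm clarity, peak separation and recovery from a real supernatant, then spike every vial and randomise.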